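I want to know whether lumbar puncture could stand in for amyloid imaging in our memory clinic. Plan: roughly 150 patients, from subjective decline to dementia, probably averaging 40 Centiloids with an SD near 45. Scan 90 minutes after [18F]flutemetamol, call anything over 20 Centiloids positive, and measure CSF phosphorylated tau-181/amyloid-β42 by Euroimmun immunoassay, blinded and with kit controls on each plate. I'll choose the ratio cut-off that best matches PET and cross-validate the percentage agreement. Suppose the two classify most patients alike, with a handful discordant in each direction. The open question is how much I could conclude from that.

I first wonder how much rests on choosing 20 Centiloids when 30 is also used. Only patients between those values would change PET category. A normal distribution with your mean and SD puts roughly 9% there, but clinic populations usually cluster near zero and at clearly positive values, so I would expect nearer 5%, or seven or eight people. Some would become concordant and others discordant, and the refitted CSF cut-off would move slightly upwards. Overturning good agreement would need a large share of patients in that band. I expect a shift of a few percentage points at most, which a secondary analysis at 30 would show.

I also consider whether choosing the cut-off on these patients flatters the result. With one fitted threshold and about 150 people the optimism should be small, and cross-validation covers it provided the threshold is chosen afresh within each fold. Both PET categories should be well represented, so high agreement could not come from calling nearly everyone positive.

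I would conclude that this CSF ratio can reasonably stand in for flutemetamol PET to establish amyloid status in patients like yours. Ten discordant patients, for example, would mean about 93% agreement, with a rough 95% interval of 88–97%. I would report positive and negative agreement separately and keep PET for borderline ratios or results that conflict with the clinical picture. The cut-off belongs to your assay and sample handling, and agreement cannot tell you which test is right in discordant cases or whether amyloid explains a patient's symptoms.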